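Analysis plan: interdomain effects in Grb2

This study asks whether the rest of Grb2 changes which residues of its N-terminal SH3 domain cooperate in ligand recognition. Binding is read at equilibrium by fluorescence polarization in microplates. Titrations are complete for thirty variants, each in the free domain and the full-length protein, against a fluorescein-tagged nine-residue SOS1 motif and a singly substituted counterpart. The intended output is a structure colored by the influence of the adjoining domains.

No residue will be assigned an interdomain effect until it has been tested with a second probe, extended with native SOS1 flanks. Comparing proteins on the minimal probe alone cannot show whether a contrast depends on that probe. Extension can erase distal couplings and bring two maps closer together, so similar probe affinities will not waive this requirement.

All variants selected for interpretation, wild type and three near-zero controls will be titrated in both proteins with both lengths, using the same ligand substitution.

Coupling will be RT ln[(Kp × Kl)/(Kw × Kpl)], using fitted dissociation constants for the protein mutant, ligand mutant, wild-type pair and double mutant, respectively. Negative values will denote more than additive weakening. Uncertainty will come from independent repeats of whole cycles and be propagated into the full-length minus free-domain difference.

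The structure will show differences retained with both probes in one color and probe-specific differences in another. Because precedent for length effects is limited, we assume neither their size nor their direction.

Extension also moves the fluorescein. Where the probes disagree, unlabeled peptides of both lengths will be measured by competition to separate dye from length. Neither probe will be presumed to give the true map.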